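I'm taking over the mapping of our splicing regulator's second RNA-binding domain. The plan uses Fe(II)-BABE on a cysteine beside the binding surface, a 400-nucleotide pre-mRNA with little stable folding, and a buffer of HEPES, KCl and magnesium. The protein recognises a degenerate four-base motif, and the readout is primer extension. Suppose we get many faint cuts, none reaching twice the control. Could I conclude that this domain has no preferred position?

A short, forgiving motif will turn up repeatedly in a long open sequence, and in this tube every occurrence is available. When a binder is spread among many minor sites, their combined signal can obscure a favoured one. My conjugate would cut around each chance match it occupied. A domain that really wanders and a well-placed domain seen through heavy background could thus give much the same gel. So no, I'd risk writing off a real contact.

The useful next step is a less pure reaction. Dilute nuclear extract can bring specific cuts out more clearly, probably because its proteins compete for the minor sites enough to make up for the radicals it quenches. With only one protein and RNA behind that advice, I need to test it on ours.

I'll set up 0.1 µM RNA with 0.9 and 1.2 µM conjugate, with and without 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. After normalizing to invariant bands, I'll divide by mock-conjugated cysteine-free protein in the same mixture. Ratios of at least 2 count as strong, while those of 1.2–2 need repeating. If a cluster emerges, I'll mutate the domain's RNA site, which should abolish it, before assigning a position.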